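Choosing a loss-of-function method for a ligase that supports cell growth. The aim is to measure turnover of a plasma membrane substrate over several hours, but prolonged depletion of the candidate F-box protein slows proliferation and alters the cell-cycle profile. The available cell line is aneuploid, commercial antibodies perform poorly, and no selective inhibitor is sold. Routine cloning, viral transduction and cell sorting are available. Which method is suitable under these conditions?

Use an inducible degron such as dTAG, which removes the protein before growth defects develop. Express a guide-resistant, HA-tagged FKBP12(F36V) fusion at modest levels by lentivirus, then knock out the endogenous gene and sort clones. This avoids tagging every allele, and HA solves the antibody problem. Confirm disruption of all copies by amplicon sequencing.

Test both tag orientations for normal growth and substrate turnover. Start with 100 to 500 nM dTAGV-1 for one to two hours, verify depletion, then run the chase alongside vehicle and degrader-treated parental controls.

AID2 is a good alternative if depletion is slow, although it also requires OsTIR1(F74G). If neither terminus tolerates a tag, briefly induce an F-box deletion mutant with doxycycline, accepting that it may also block paralogues. For βTrCP at least, this mutant can rescue one dependent target yet miss another, so check a negative result by inducible knockout of the candidate together with any paralogue.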